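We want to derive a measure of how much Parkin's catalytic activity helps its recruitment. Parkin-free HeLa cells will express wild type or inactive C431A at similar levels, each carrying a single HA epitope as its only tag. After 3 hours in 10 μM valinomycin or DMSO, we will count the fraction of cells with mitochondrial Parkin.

Recruitment begins with docking on phospho-ubiquitin. Active Parkin then deposits ubiquitin, which PINK1 turns into more docking sites. Wild type thus reflects docking plus amplification, while C431A reflects docking alone, so their difference measures the benefit of catalysis.

That reasoning fails with GST or Ash fusions, which let the dead mutant accumulate anyway. Our constructs carry only HA, which leaves the defect visible, so the usual comparison holds. Subtract each construct's DMSO fraction from its valinomycin fraction, and report the wild-type gain minus the mutant gain.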